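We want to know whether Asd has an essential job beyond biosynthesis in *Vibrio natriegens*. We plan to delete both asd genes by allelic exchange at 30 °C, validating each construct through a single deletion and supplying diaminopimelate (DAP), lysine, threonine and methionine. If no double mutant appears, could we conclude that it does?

Most people would question the constructs, but your single deletions will vouch for them. My concern is that you treat a compound outside a cell as available inside. Anything stopped by a barrier seems ineffective, however much you add. A radical used to boost magnetic resonance signals can do nothing for intact fungal walls until ground in, probably because soaking never brings it close enough.

Added DAP doesn't appear to rescue *V. natriegens*, possibly because it isn't imported. Your mutants could die for want of wall material, and you would credit Asd with an imaginary function.

Introduce a tightly regulated asd copy lacking the deletion's homology arms, and keep it expressed while removing the last chromosomal gene. That should yield the mutant, though it's untested here. Then shut it off across several DAP concentrations, with the three amino acids present. Growth would argue against another essential job, while failure would remain ambiguous without evidence of uptake.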